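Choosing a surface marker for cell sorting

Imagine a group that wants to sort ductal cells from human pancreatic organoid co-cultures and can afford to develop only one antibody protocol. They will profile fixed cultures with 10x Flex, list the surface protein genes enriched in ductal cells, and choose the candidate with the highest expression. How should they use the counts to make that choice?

The highest count need not mark the most abundant transcript. In these cultures, one probe can supply nearly all of a gene's signal, which the default sum conceals. Pool each candidate's raw probe counts by sample and cell type, and compare the probes' totals and normalized ductal enrichment. Keep the sums for enrichment where probes agree, and validate elsewhere where they conflict. Ranking different genes needs more, since neither balanced probes nor discarding weak ones guarantees equal detection. Use Flex to make a shortlist, then choose the marker by flow cytometry.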